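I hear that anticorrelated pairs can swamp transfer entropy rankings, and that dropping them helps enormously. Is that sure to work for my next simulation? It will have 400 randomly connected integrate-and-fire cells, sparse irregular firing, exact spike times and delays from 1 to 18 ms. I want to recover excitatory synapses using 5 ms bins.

Expect it to help, because in such networks those pairs are mostly unconnected. However, the seven- to ninefold yield at 80% precision applies to 20 ms bins. Your delays also extend past two bins, where excitatory synapses can score negative in small, fast-firing simulations.

Look for positive peaks in 1 ms cross-correlograms before dropping anything. The first remedy to try is taking each pair's score and sign at its peak lag. Retain the positives, then regress out the product of mean sender and receiver scores, calculated without that pair. Check the complete procedure against your known wiring before relying on it.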